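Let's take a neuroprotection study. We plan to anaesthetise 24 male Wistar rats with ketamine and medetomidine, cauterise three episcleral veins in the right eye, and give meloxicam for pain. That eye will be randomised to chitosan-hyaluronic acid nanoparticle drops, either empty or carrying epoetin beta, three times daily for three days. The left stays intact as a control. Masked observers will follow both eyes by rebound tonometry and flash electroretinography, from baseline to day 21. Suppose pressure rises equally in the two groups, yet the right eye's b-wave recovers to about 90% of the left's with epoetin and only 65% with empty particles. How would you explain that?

The epoetin starts in a drop, much of which drains away with the tears. The mucoadhesive particles retain some on the ocular surface, from where a small fraction can cross the conjunctiva and sclera towards the retina. Some drained drug could enter the blood and reach the left eye, but the dose would be small, and any benefit there would tend to shrink the treated group's right-to-left ratio.

At the retina, epoetin can activate survival signalling that outlasts the three days of dosing. Equal pressure rises indicate comparable insults, while the carrier, anaesthetic and meloxicam are common to both groups. The flash then passes from photoreceptors to bipolar cells, whose currents generate most of the b-wave recorded at the cornea.

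The last step divides that signal by the left eye's, which could itself respond to surgery on the right. However, both groups have the same operation, so a shared contralateral effect would scale both ratios alike. To create this gap with identical right eyes, the left b-waves would have to be about 28% lower in the epoetin group specifically. That is implausible, and the baseline recordings and left-eye tonometry would expose such a change.

The best explanation is that epoetin beta delivered by the particles protected retinal function or improved its recovery, independently of pressure lowering, probably through anti-apoptotic and anti-inflammatory actions. The 90% versus 65% result reflects better function in the photoreceptor-to-bipolar pathway. A claim about ganglion cell survival would additionally need cell counts or a ganglion-specific response.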